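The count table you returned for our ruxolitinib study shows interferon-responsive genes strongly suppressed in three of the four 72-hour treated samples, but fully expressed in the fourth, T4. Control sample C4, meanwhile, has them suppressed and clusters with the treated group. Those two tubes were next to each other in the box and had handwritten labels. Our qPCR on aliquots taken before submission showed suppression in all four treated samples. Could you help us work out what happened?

The likeliest explanation is that T4 and C4 were swapped after you took the qPCR aliquots. A failed treatment would not explain the suppressed control or your qPCR results, and mixing would usually give intermediate expression. The swap could have happened at labelling or during our handling, so we suggest these checks:

1. We will compare the submission form, plate positions, index assignments and file names. A clerical error there can be corrected without resequencing.
2. Please send any tube photographs and your RNA concentrations, which we can compare with our intake readings.
3. If the samples come from different donors or lines, we can check identity using variants in the reads. This will not help if T4 and C4 share a genotype.
4. Run qPCR for two or three interferon targets, such as IFIT1, ISG15 and MX1, on both your retained aliquots and any RNA left in the submitted tubes. If the submitted tubes are reversed, the swap preceded library preparation. If they match yours, it happened during or after it.

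If these checks confirm the swap, we will correct the labels, document the change and reissue the table. Clustering alone is not enough to justify relabelling, so if doubt remains, either resequence your retained aliquots or exclude both samples. Three per group should still capture an effect this strong.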